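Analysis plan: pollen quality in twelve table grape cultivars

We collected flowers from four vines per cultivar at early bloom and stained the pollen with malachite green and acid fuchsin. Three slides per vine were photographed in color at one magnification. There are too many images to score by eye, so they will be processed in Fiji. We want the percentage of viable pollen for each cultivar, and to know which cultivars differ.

Give each color channel its own minimum particle area: low in red, which shows all grains, and just under the smallest real viable grain in green, which shows cytoplasm.

A shared minimum must be low to retain aborted grains. It can then admit the small fuchsin-stained blobs, probably expelled cytoplasm, that viable grains carry in some cultivars. These register only in green, so one counted blob per five viable grains would make a true 60% read as 72%. Replicate slides would repeat the error.

1. Examine raw images of all twelve cultivars for blobs.
2. Split the channels and threshold red and green separately. Dilate, fill holes, erode, and apply a watershed.
3. Classify aborted grains, viable grains, and blobs by hand across cultivars, and measure their areas.
4. Place the red minimum below the smallest aborted grains, and the green minimum just below the viable grains of the smallest-grained cultivar. Aborted grains remain in the total through red.
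5. Leave the other limits generous. Starting values are 60–800 pixels² in red, 100–800 pixels² in green, and circularity of 0.40–1.00, but our own measurements will determine the areas.
6. Count about 1,000 grains per vine, at roughly 30–280 per image. Calculate viability as 100 × summed green count / summed red count.
7. Confirm on overlays that each green object is a whole grain also counted in red.
8. Run both green minima and inspect what disappears, especially where one cultivar falls most. The benefit of this filter has not been measured in isolation, so this will establish it for our material.
9. Check against manual percentages within each cultivar, since pooling can conceal a bias. If blobs and viable grains overlap in area, score that cultivar by hand.

We will then compare cultivars with vines as replicates, reporting stained viability without claiming germination.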